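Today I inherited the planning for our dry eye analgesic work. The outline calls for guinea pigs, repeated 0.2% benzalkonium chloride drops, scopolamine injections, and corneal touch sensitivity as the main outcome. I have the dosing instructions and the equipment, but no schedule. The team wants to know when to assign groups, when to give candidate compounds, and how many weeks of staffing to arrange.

Touch readings in this model reflect first injury and then sensitization. At roughly ten days, the cornea is swollen, sometimes ulcerated, and scarcely responsive. By three weeks, the acute damage has mostly settled and the still-dry eye overreacts, although exposure never stopped. If I borrowed a one-week mouse schedule, I would be measuring my compounds across that reversal.

So I need five weeks of dosing cover. I will record sensitivity beforehand, include saline controls, and agree on ulcer monitoring and humane endpoints with the veterinarian. Early numbness alone will not mean the model has failed.

My baseline belongs on day 21, when I expect blinking at around 50 mm of filament, compared with 25–30 mm normally. I will assign groups only once hypersensitivity is present, dry eye signs remain, and edema and ulcers are largely gone. Compounds follow on days 22–35, alongside both inducing agents. Success means thresholds approaching normal without worsening corneas, while vehicle animals stay hypersensitive.

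This course comes from a single laboratory, and the turning point is unmapped. I will leave room to reassess welfare and retest later.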